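Can a method make its own contaminants? In some RNA sequencing libraries, the primer that starts the copying turns up in byproducts that behave like real sequence tags. The copying enzyme may run to the primer's free end and jump to another template, although that explanation is untested.

Chemists joining two amino acid esters through a sulfamide link face something similar. Long heating with base can convert pure ingredients into a mixture of three-dimensional forms, probably because the base also removes and replaces hydrogens that fix their geometry. In both cases, a step chosen for one transformation performs another, and cleaner ingredients would not help.

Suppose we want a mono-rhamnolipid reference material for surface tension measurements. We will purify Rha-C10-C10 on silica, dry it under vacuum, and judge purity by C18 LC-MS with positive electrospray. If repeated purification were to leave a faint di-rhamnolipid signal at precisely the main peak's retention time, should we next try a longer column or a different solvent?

The purity test itself subjects the material to energetic conditions, and, like the enzyme or the hot base, may generate relatives of whatever it receives. The mono-rhamnolipid would be the clean ingredient and the heavier ion the byproduct. Purity would read low, and each further column would waste good material. Unlike those byproducts, however, this one would exist only inside the instrument, so the preparation might need no change.

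Electrospray can apparently attach an extra rhamnose to a mono-rhamnolipid, probably using sugar shed by other molecules. A weak, exactly coeluting di-rhamnolipid ion is thus a suspected artifact and should not be presumed the parent. Before purifying again, run a di-rhamnolipid standard, which should elute earlier, and inspect that position in your sample. Next inject independently verified mono-rhamnolipid at matching concentration. If it too gives m/z 673.3770 beneath its 527.3191 peak, and your sample has no earlier peak, report no di-rhamnolipid detected.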